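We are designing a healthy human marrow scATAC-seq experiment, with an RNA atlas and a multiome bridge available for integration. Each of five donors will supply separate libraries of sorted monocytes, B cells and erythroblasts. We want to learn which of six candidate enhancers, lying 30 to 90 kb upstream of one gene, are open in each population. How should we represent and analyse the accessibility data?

Any one site will go undetected in most of your cells, which often argues for merging features. When marrow cells must be labelled individually through a bridge, gene activity scores tend to make fewer mistakes than peaks, probably because they are less sparse.

That trade pays when site-level detail can be spared in return for a better guess at identity. Your identities come from the sort, and the individual sites are the very thing you want to measure. A score covering the gene body and 2 kb upstream would omit all six, and a wider window would merge them.

Studying individual regulatory elements requires peaks. Call them for each population, merge them into a common set, and sum counts by donor and population. Then compare normalized accessibility at the six sites, with donors as replicates.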